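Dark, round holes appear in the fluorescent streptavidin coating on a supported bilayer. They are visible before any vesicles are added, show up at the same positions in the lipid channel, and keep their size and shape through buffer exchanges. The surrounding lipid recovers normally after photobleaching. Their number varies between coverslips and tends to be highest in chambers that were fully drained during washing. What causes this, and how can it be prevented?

These are most likely gaps in the bilayer caused by contact with air. An air-water interface strips lipid from glass, so draining the chamber or trapping a bubble leaves bare patches with no biotin to bind streptavidin. The matching holes in the lipid channel and the link to draining both point this way, while normal recovery shows that the remaining membrane is healthy.

The causes to address, in order of likelihood, are these:

- The surface dewets during washing. Keep 2 to 3 mm of liquid above the glass and wash by exchanging half the volume 10 to 15 times, pipetting gently against the wall. In flow chambers, prime the tubing and join connections drop to drop.
- Small bubbles form on the glass, especially as cold buffer warms. Bring solutions to working temperature and degas them for 15 minutes.
- Dirty spots prevent the bilayer from forming. Sonicate coverslips in 2% Hellmanex, rinse thoroughly, dry and plasma clean immediately before use.

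To tell these apart, prepare two chambers from the same batch of glass and lipid. Keep one submerged throughout, deliberately drain and refill the other, and count holes in ten fields of each before adding protein. An excess in the drained chamber confirms washing damage. If both have holes, look for bubbles in transmitted light during incubation, then turn to the cleaning.

Small defects can often be filled before streptavidin is added by incubating again with 0.5 mg/mL small vesicles for 20 minutes. Blocking with 0.1 to 1 mg/mL biotin-free BSA reduces sticking to any remaining glass, although it does not restore the membrane.

A coated bilayer with only a few holes is still usable. Image it before adding vesicles and exclude contacts that overlap a hole, since these can later be mistaken for fluid pockets. If the holes are too crowded to avoid, make a fresh bilayer.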